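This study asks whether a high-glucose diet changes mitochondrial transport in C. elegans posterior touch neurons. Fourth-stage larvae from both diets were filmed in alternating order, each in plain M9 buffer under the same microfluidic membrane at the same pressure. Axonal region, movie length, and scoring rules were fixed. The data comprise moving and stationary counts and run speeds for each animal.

Immobilization can confound such a comparison when groups differ in paralytic exposure, since levamisole can roughly double the moving fraction while lowering anterograde speed. Here, every animal was restrained identically in plain buffer, so no drug effect arises and no extra control groups are needed.

We will compare the diets directly. For each worm, we will calculate movers divided by total mitochondria, and mean speed in each direction. We will apply Welch's t-tests with Holm correction, report confidence intervals, and interpret differences as effects of diet.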